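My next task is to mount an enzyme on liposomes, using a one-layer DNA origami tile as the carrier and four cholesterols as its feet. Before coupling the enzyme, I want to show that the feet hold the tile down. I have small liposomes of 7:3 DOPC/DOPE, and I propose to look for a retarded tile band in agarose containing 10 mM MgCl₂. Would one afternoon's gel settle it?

A quick gel could credit the feet with binding they never caused, since Mg²⁺ can make bare origami cling to these liposomes. That finding rests on gel images alone and varies by laboratory, so I need my own check: a footless tile, with and without my top liposome dose, in our everyday buffer. If its band doesn't move, that buffer will do. If it moves, I'll make the entire assay magnesium-free, put 500 mM NaCl in the samples, and trust the feet only once the tiles prove intact and the footless one stops shifting.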